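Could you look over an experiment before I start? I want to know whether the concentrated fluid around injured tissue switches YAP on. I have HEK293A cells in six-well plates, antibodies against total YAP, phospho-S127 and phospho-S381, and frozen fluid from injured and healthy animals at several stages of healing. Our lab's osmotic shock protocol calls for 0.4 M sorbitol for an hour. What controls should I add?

Settle the dose first, because it can decide the sign of your answer. Sorbitol at 0.2 M or more raises inhibitory YAP phosphorylation, but 0.1 M for 20 minutes lowers it and turns on target genes.

Run your fluids through an osmometer. Injured minus healthy osmolality, in mOsm/kg, gives roughly the sorbitol to add in mM. For mouse colon healing after dextran sulfate sodium, that is only about 100 mM, a quarter of your dose.

If yours is similar, pipette 222 µL of 1 M sorbitol, dissolved in medium, onto 2 mL. Give controls that volume of medium and harvest after 20 minutes. Divide each phospho signal by total YAP, and confirm activation by qPCR for CTGF and CYR61.

Reports are mixed and the threshold is unmapped, so test 0, 0.05, 0.1, 0.2 and 0.4 M at one density and time, varying duration afterward. Finally, knock out OXSR1, which should abolish the mild response, and knock down NLK, which should leave the drop in phosphorylation intact.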